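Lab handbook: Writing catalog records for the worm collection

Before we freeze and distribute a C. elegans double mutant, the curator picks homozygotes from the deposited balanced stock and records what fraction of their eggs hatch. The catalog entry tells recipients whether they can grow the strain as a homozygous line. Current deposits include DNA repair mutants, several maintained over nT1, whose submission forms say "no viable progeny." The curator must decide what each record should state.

1. Confirm every zero through a different balancer, preferably over the other locus, or through genotyped offspring of unbalanced heterozygotes. Parental balancers can affect homozygotes that no longer carry them, and recounting cannot detect this.
2. Use hT2 over the chromosome I mutation for mus-81; him-6 and slx-1; him-6. Expect about 15–20% hatching, although nT1 stocks give none.
3. Attempt unbalanced propagation and genotype the survivors, because a continuing line disproves complete lethality.
4. Name the balancer in each record, and mark unconfirmed zeros as provisional. Evidence covers few genotypes, and some zeros are real.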